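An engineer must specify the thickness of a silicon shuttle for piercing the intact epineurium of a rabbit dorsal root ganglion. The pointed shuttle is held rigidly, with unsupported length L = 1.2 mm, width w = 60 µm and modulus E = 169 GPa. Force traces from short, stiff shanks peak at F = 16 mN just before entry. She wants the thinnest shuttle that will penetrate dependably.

Until puncture, the shuttle carries a rising compression P. Because the rounded ganglion permits slipping and rolling, even a sharp tip can shift sideways by δ.

Moment balance gives EIy″ = P(δ − y). Clamping the base gives y = δ(1 − cos kx), where k² = P/(EI). Requiring y(L) = δ makes kL = π/2, so P = π²EI/(2L)². This is the fixed-free case, K = 2.

Substituting P = F and I = wt³/12 yields t = [48FL²/(π²Ew)]^(1/3), about 22 µm. Assuming pinning (K = 0.7) would supply half that thickness and one-eighth the stiffness. Update F for the new thickness, recalculate, and then add margin.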